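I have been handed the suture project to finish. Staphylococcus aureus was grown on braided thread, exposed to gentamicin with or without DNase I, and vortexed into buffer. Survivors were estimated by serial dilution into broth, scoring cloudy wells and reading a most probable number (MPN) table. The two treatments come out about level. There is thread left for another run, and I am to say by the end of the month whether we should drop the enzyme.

What turns a well cloudy? One living cell will do it, and so will twenty stuck together. My MPN therefore estimates N/k, where N is viable cells and k is their mean number per viable particle. Vortexing may leave clusters that DNase splits. If the enzyme cut both N and k fourfold, I would see a tie despite 75% extra killing. More wells would only make that tie more precise.

Above all, I need an enzyme-only control and a look at what goes into the wells.

First, I will rerun with vehicle (V), enzyme (E), gentamicin (A) and both (C), assaying the soaking fluid and rinses too. In mean log10 MPN, a positive E − V will suggest dispersal, though growth could also produce it. Zero will not clear the enzyme, since losses could cancel a rise.

Next, I will calculate (C − A) − (E − V) with a confidence interval. A negative value favours extra killing only if dispersal inflates the estimate similarly with and without gentamicin.

I will also image the outer, middle and deepest biofilm layers, comparing cluster areas and single-cell numbers. TOTO-1 with SYTO 60 will show whether extracellular DNA was actually degraded.

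Then comes the deciding check, which is microscopy of the vortexed suspensions. If clumping differs, I will wash out the gentamicin, split every arm's samples and mildly sonicate one half. I want a setting at which MPN plateaus, an already dispersed culture loses no viability, and particle sizes match across arms. Both this and the subtraction rest on reasoning, so I must validate them on our thread.

If the tie persists at matched dispersion, I can report no detectable extra killing. If the combination falls lower, the enzyme helps. For now, I can say only that recoverable MPN was similar and that disaggregation could have masked killing.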